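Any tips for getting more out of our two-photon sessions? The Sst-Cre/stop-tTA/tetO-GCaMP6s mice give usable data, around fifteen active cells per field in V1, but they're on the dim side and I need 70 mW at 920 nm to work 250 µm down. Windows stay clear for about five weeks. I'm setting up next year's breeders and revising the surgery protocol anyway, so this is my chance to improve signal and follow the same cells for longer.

I'd make the main change in the breeders and try Sst-Cre crossed to Ai162, which carries Cre-dependent GCaMP6s and tTA2 at one locus. It is generally bright and needs only two alleles. Fifteen active Sst cells per field is already respectable, so expect lower power more than extra cells. Keep your current cross until you've compared a pilot litter for brightness, health and abnormal activity, since strong tTA2 and GCaMP expression isn't always benign.

For the rest, I'd work in this order:

1. Check that neither breeders nor offspring get doxycycline chow, because suppression can linger for weeks.
2. Compare a fluorescent standard on another rig. If 70 mW is measured after the objective, it is tolerable, but I'd hope for 30 to 50 mW at that depth. Optimize dispersion compensation, clean the collection optics, check for aging PMTs and try 940 nm.
3. Use a glass plug, such as two 3 mm coverslips bonded to a 5 mm one with optical adhesive. Fit it snugly so it rests gently on the dura, which discourages bone regrowth and often keeps windows clear for months.
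4. Give dexamethasone, about 2 mg/kg, a few hours before surgery, alongside your usual analgesia. Drill in short bursts with cool saline, leave the dura intact, let all bleeding stop, and seal to dry skull with Metabond.
5. Allow two weeks of recovery, then image with the window perpendicular to the objective. A few degrees of tilt costs signal through thick glass. Set the correction collar if you have one.
6. Save a vessel map, mean image and small z-stack on day one, and match the head angle each session.

If the pilot is still dim, Cre-dependent jGCaMP8s AAV is a good fallback, though expression drifts over months. When your current windows fail, look at why: bone growing in from the edge calls for a tighter plug, while diffuse haze suggests inflammation or thickened dura.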